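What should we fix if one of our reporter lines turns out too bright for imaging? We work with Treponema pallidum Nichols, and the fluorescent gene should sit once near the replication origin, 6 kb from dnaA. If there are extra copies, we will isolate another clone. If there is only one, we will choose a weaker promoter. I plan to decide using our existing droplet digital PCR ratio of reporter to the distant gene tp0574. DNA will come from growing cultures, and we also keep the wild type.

A quick reading of that ratio could send you hunting for a new clone when the one you have is correct. In the SS14 strain, a single insert near the origin reads about one-third to two-thirds high against tp0574. If Nichols behaves likewise, you could blame the brightness on copies that were never inserted.

Check your reference first, and then count.

1. Add an assay for dnaA, after making sure that your vector and its homology arms lack that gene.
2. Collect the reporter line and replicate wild-type cultures at the same growth stage. Digest the DNA so that tandem copies separate while the amplified targets stay whole.
3. For every assay, use λ = −ln(negative droplets/total droplets), keeping DNA input equal.
4. Find λ_dnaA/λ_tp0574 in the reporter line and the wild type. Values near 1 let you keep tp0574 under these conditions. If they depart from 1, try λ_reporter/λ_dnaA as your copy number.
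5. Establish a single-copy range from the native insertion site divided by dnaA in the wild-type replicates. A reporter reading reproducibly above that range calls for a search for extra copies.
6. Whatever you read, test for vector backbone and confirm the locus with whole-locus PCR or sequencing.

Follow-up from the asker: "If we do have to switch to dnaA, can we count on it working in our strain?"

No, that isn't guaranteed. It removes most of the excess in SS14, where one copy can still read about a fifth either side of 1, but its performance in Nichols is unsettled. Your wild-type ratio will show you. Should it be clearly off, test the assays on a template with equal numbers of both targets. A persistent imbalance implicates the assays, and a ratio of 1 implicates the sample. Once the baseline is sound, change the promoter if you confirm one clean insert, and isolate another clone if you confirm extras.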